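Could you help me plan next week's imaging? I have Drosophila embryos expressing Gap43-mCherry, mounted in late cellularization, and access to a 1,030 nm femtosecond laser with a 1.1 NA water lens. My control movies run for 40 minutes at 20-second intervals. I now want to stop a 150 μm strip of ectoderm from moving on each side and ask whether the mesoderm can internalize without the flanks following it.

Fasten each strip to the vitelline membrane by focusing the laser right at the membrane's contact with the epithelium, starting with 40 ms exposures and about 200 mW at the back aperture. Keep refocusing along the curve. That placement should hold through invagination. A focus merely 2–5 μm below the tissue surface restrains cells briefly before they break free, and the ensuing internalization would falsely suggest that flank movement is unnecessary. Early stillness proves little, so confirm with full-length kymographs that both strips stayed attached before interpreting any embryo.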